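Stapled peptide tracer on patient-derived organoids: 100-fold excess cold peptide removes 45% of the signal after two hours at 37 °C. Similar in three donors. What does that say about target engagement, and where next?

It shows a reproducible, competable component, which is encouraging but doesn't yet establish target engagement. At 37 °C, excess stapled peptide can also compete for uptake, occupy membrane sites or damage cells. The 45% isn't an occupancy figure, and a large residual is unsurprising for a hydrophobic peptide.

I'd next compare cold peptide with a binding-dead analogue of similar charge and hydrophobicity, titrating both from 1- to 300-fold excess within their solubility limits. Competition by the active peptide alone would be good evidence, while equal competition would point to uptake or sticking. In the same run:

- Include matrix-only wells, since gel can retain tracer, and normalize to viable cell content.
- Measure LDH release at the top dose to catch membrane damage.
- Add a chemically unrelated ligand for the same site, if available, because it is less likely to share an uptake route.
- Sample at 30 minutes, two hours and four hours to see whether signal plateaus.

Then knock down or knock out the target in your most tractable donor, where the competable signal should shrink. If that is impractical, try a cellular thermal shift assay or a proximal pathway readout. For an intracellular target, that also helps show the peptide gets beyond endosomes.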